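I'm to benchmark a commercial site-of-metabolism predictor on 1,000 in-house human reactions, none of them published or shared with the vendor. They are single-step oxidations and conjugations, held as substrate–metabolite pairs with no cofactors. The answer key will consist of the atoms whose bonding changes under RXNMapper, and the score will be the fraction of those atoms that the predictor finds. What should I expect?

Overlap with the vendor's training data is the usual objection, but these reactions have never left the building. My doubt concerns a key deduced from half-told events. If the record omits where new material came from, an automatic reconstruction may take it from old material, and log changes that didn't happen.

In my pairs, an existing carbonyl oxygen could be identified with a new hydroxyl. The key would then contain false sites, and a good predictor would be penalised for missing them. I expect a score that is too low, by an amount I can't predict, and we might reject useful software.

The choice of mapper matters here. With co-reactants omitted, roughly a third of RXNMapper's labels are only partly correct, against about an eighth for maximum common substructure (MCS) alignment, and fewer are exact. Old atoms standing in for new ones is probably the cause, on evidence from one database. LocalMapper is as often exact as MCS, so being learned isn't itself the fault.

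I'll build the key from MCS, marking the atom that receives the added group. Then I'll compare a random sample with expert labels, keeping exact, partial and neighbour-only matches distinct, and correct any substrate atoms mapped into additions before scoring the predictor.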